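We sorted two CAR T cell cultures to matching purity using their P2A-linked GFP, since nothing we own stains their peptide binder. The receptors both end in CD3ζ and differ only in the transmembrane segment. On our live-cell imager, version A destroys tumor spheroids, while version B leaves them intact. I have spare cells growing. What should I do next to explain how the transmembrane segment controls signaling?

Concluding that B signals poorly could blame the transmembrane segment for a receptor that is barely there. Your sort selected for GFP, and a shared transcript does not ensure that both proteins build up, even in closely related vectors. The causes and frequency of such failures are unsettled, but a western blot will test your cells.

1. Lyse roughly five million washed cells each from A, B and donor-matched untransduced cultures, recording their current GFP-positive fractions.
2. Separate equal protein amounts under reducing conditions. Probe with an antibody to the CD3ζ cytoplasmic tail, which recognizes both receptors, and measure GAPDH in a separate channel.
3. Find endogenous CD3ζ around 16 kDa, then look for the CAR at about 0.11 kDa per residue, plus glycosylation.

If B shows endogenous CD3ζ but little CAR, record an expression failure. Sequence its plasmid and try it without GFP. Should protein and killing return, compare both versions in that format.

If CAR levels per GFP-positive cell are comparable, signaling experiments become reasonable, although the blot cannot exclude a difference in surface delivery.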